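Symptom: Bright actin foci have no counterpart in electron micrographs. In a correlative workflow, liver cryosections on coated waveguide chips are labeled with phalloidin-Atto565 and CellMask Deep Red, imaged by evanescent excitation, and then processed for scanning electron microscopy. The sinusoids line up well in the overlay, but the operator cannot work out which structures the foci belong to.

Probable cause: Phalloidin and CellMask used together leave spots of actin label on waveguides. Phalloidin alone does not, and changing to Atto647N will not cure it.

Remedy: Collect consecutive sections on two chips and apply one stain to each, keeping their liquids apart. Before capturing membranes, bleach chip-bound CellMask with guided light until the background steadies. Omit the scattered foci from existing overlays, noting them as likely artifacts.

Check: Evidence is limited, so image phalloidin-only and doubly stained sections at matching settings. Foci in both point to another cause.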